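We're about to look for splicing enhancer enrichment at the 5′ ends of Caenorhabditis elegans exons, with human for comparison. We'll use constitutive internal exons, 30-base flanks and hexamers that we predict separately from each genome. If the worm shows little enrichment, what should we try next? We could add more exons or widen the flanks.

Either change would keep your untested, custom-built probe. When a probe is inferred anew for each subject, a weak signal may belong to the inference, and more data will only reproduce it.

Your worm list could thus make real enrichment seem absent. That is only a suspicion, but it probably happens in zebrafish, whose mostly C-rich, A-poor list favours amino acids avoided near its very mammal-like boundaries.

Audit your list, ideally before scanning. Compare its bases with worm coding sequence and any verified worm enhancers. Regress amino acid frequencies on distance over codons 2 to 34, then rank-correlate the slopes with representation in your hexamers, looking for a negative value. If it fails, don't substitute human motifs, because nematode 5′ trends really differ from mammalian ones. Report the motif-free trends and leave enhancer enrichment unresolved.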